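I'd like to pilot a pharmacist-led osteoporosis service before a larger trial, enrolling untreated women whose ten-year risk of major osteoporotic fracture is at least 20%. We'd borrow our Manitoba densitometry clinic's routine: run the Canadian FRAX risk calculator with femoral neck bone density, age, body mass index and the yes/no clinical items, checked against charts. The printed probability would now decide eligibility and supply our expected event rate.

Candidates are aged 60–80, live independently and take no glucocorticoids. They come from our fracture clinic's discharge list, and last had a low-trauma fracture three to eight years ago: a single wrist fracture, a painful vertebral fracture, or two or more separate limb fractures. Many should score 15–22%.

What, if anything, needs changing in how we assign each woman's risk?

Borrowing the clinic's routine is attractive, but the printed number now has to sort a selected group around a sharp threshold, so it matters whether its errors are systematic in these women.

Much of the setting fits. The Canadian model suits the population, the ages are within range, and the women are untreated. Glucocorticoid dose is irrelevant, and chart checks limit recall error. Independent living does not exclude falls, but nothing suggests selection for unusual frailty. A fracture clinic list raises the question of the sharp excess risk just after a fracture, but that is concentrated in the first two years, and these women are three to eight years out.

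The fracture histories themselves are harder to set aside. FRAX takes previous fracture as a single yes or no and applies an average effect. A woman with one wrist fracture, one with a painful vertebral fracture and one with several limb fractures therefore receive the same score if their other inputs match. Yet vertebral and repeated fractures signal greater fragility than an isolated wrist fracture. Femoral neck density captures only part of that difference, and the passage of three years does not erase it. Chart checking cannot help, because all three are correctly entered as yes.

The error need not be large to matter. For illustration, if a woman scoring 17% has a true risk one fifth higher, she is above 20% and wrongly excluded. With many candidates at 15–22%, such cases could be common, while some women with a single wrist fracture may be overrated. Errors in opposite directions would not cancel for individual eligibility, and their effect on the expected event rate would depend on the mix enrolled. A pilot is unlikely to accrue enough fractures to expose the miscalibration.

I would keep FRAX as the starting value but stop using the unadjusted printout as the final risk. Record the site and number of prior fractures from the charts, and apply a prespecified, age-appropriate adjustment for that history before imposing the 20% threshold, avoiding double counting where a woman has both features. Base the expected event rate on the adjusted probabilities, converted to your follow-up period, and carry the unadjusted estimate as a sensitivity analysis because the correction is itself approximate.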